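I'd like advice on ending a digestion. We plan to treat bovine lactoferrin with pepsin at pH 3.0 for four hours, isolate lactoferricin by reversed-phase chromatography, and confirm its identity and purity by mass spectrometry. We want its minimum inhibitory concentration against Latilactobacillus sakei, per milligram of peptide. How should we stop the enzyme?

Leftover lactoferrin is antibacterial too, but your purification removes that concern.

The usual stop is heat, and an activity measured after a temperature treatment may be only a remnant. Some virophages, small viruses dependent on giant ones, reportedly stop being infectious after ordinary freezing. Likewise, a whole lactoferrin digest can lose about twentyfold in potency when heated instead of being adjusted to pH 8.0, probably because it relies on components besides lactoferricin.

For that to mislead you, something heat-sensitive must contribute to your assay. You will test lactoferricin alone, which tolerates this heating, and your doses refer to the isolated peptide.

Go ahead with 80 °C for 15 minutes. Then cool, clarify and purify the digest, and report the result as the potency of lactoferricin.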